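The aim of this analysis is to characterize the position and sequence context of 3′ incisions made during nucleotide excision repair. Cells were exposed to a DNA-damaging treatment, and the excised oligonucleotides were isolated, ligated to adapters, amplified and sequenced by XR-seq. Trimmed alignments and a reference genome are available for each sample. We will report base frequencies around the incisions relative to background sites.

Read ends will be screened before being counted as cuts. KAPA HiFi can amplify adapterless fragments from internal bases resembling the 3′ adapter, and trimming those bases leaves a premature end beside a spurious motif. For each length, we will calculate the proportion of reads immediately followed, on their own genomic strand, by the adapter's first three bases. We will divide this by the product of the three background frequencies. Enrichment concentrated in short reads will trigger removal of all matching reads and background sites. A length cutoff cannot substitute, because affected and genuine lengths overlap.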